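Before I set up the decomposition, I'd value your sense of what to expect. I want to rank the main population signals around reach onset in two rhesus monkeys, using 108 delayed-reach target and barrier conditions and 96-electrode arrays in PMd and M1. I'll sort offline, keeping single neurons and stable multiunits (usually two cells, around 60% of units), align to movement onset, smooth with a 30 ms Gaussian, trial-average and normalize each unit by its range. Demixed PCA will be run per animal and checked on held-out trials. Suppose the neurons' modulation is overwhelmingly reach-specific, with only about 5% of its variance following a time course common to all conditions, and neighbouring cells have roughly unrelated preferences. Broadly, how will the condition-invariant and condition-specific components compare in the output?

If this analysis gave a falsely dominant invariant signal that survived held-out trials, I would suspect the multiunits, since pooling is identical in both sets of trials. Summing cells can reinforce their common time course relative to their unrelated tuning.

How far could that go with two cells? If each has 5 parts common variance and 95 parts specific, the common variance at most quadruples to 20, while the specific variance doubles to 190. That is about 9.5% common. With 60% multiunits, I get roughly 8% overall. Reaching parity would take about twenty cells per unit, and range normalization cannot change the ratio within a unit.

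I also consider reach-specific activity leaking into the condition mean by chance. With 108 conditions, that is roughly 1% if they are independent, and somewhat more for similar reaches, which is still far too little to reverse the balance.

I therefore expect condition-specific components to dominate, carrying roughly 90% or more of the reproducible variance, against about 5 to 10% for invariant components. One invariant component could still rank respectably if the common signal is concentrated while tuning spreads over many dimensions, but the output should correctly show an overwhelmingly reach-specific population.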